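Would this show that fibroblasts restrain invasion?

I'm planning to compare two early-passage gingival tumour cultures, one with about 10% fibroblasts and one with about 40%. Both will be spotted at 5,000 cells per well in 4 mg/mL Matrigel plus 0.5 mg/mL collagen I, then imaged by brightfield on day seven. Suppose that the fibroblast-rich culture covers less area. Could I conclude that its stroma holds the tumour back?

Best answer. No. Your groups differ in their capacity to distort the surroundings in which you compare them. Traction on a fibrous gel pulls its contents together, so a sample with more pulling cells can appear to have spread less, however far its cells have crawled.

In these cultures, collagen probably provokes the fibroblasts to pull through integrins, and the resulting contraction can destroy the gel in roughly five days. By day seven both groups could be affected, and I'd suspect the richer one more. You could end up reporting a protective stroma when you had measured gel shrinkage. Half a milligram per millilitre can't be assumed safe.

Take the collagen out and keep the Matrigel at 4 mg/mL. To get invasion without it, give both cultures complete Endothelial Cell Growth Medium 2 mixed in equal volumes with centrifuged, filtered fibroblast-conditioned medium. Use one pooled batch, remembering that both groups will then receive fibroblast secretions. Two isolates also differ in more than their stroma, so vary the fibroblast fraction within one if you want to test causation. Inspect every group for retraction from day five, and compare areas once you know that the pure Matrigel has stayed intact.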